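This method tests whether a gene alters competition between B cell specificities in early mouse germinal centers (GCs), using the hapten NP on ovalbumin (OVA). A dense conjugate such as NP19-OVA leaves OVA binders at under about 2% of GC B cells, and a knockout that exaggerates dominance can then look normal. In germline Nr4a1 knockouts, the effect becomes detectable when both specificities are well represented. Dense conjugates probably favor NP-specific cells through higher avidity, although they may also hide OVA epitopes.

Lower the hapten density. NP9-OVA favors NP while leaving a sizeable OVA-specific minority, and NP3-OVA favors OVA.

One way to make conjugates is to react NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8.0) overnight at room temperature. Linker-to-OVA molar ratios of 1:1 and 5:1 nominally give NP3 and NP7 to NP9. Those densities exceed the linker supplied, so treat the ratios as starting points. After removing free hapten, estimate nominal NP per OVA as (A430/4230)/(A280/30590), which ignores NP absorbance at 280 nm.

A workable protocol is 100 µg intraperitoneally, mixed 1:1 with alum, with spleens analyzed on day 8. Stain with NP-PE at 1:200 and OVA tetramers at 1:100 to 1:200. Make tetramers fresh from singly biotinylated OVA and streptavidin-APC at a 4.1:1 molar ratio for two hours on ice. Record both frequencies, their ratio and GC size for each mouse.

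Compare genotypes under both conjugates. Shifts toward NP with NP9 and toward OVA with NP3 support a dominance effect, whereas shifts toward the same specificity call for counting naive precursors.

Masking and recovery hold for germline Nr4a1 knockouts on a C57BL/6 background on day 8 after NP-OVA in alum. B cell-specific deletion gives a weaker GC skew with NP3 and none with NP9. Mixed chimeras given NP17-KLH and co-transfers given NP17-OVA show no knockout advantage. Density might explain this, but these designs compare genotypes within one specificity and could be null at any density.

For other genes, carriers, adjuvants or time points, stain for both specificities anyway. Before repeating a costly null experiment, check your conjugate in a few wild-type mice. If both populations are already well represented, this masking is an unlikely explanation.

Dense conjugates remain suitable when the aim is an NP response with little competition from OVA-specific cells. For competition between specificities, default to NP3-OVA and NP9-OVA.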